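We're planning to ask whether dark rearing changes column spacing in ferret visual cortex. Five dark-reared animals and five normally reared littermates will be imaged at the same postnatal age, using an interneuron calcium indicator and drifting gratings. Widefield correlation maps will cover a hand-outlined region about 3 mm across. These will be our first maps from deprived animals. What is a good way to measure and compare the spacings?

Differences in age would ordinarily be the first objection, but imaging littermates on the same postnatal day removes it. Consider instead that, although interneuron modules can emerge without normal vision, your dark-reared animals are still unmapped, and the very pattern whose dimensions you want could fail to appear at the age you image. Fitting software gives no warning when that happens. It goes on selecting the least bad candidate, probably guided by the outline of the area it was given.

Suppose that gratings drive widespread activity in the deprived animals. Their maps would be plateaus ending at your hand-drawn line, and in ferret cortex such maps can give wavelet estimates somewhat longer than real spacing, with little scatter. You could obtain a significant result and announce that deprivation spreads columns apart, when the evoked maps had really stopped looking modular.

You can use wavelets, but each group must first be shown to differ from its own no-column control. Filter broadly, passing about 0.05–3.2 mm, and plot correlation against distance. Modules should produce a trough and a rebound, whereas widespread activity falls steadily. Fit Morlet wavelets over a grid of seeds, with k = 7, 24 orientations and 0.005 mm steps from 0.5 to 1 mm, and average within animals. Next, set every pixel inside each animal's outline to the same correlation and repeat the fit exactly. Test real against uniform values, paired by animal, within each rearing group. Compare spacing between groups only if both have repeating patches and pass that test. Otherwise, report spacing as unestablished in the failing group, without claiming that it lacks modules.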